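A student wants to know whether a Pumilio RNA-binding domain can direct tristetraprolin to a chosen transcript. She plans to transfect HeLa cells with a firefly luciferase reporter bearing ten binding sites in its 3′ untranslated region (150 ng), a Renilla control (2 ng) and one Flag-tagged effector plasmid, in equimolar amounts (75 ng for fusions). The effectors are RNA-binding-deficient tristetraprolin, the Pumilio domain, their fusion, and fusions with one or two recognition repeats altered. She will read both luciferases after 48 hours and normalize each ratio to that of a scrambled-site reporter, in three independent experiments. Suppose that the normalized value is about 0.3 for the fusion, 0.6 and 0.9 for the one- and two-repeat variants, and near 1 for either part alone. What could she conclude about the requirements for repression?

If I picture one fusion molecule, it folds in the cytoplasm, samples RNAs and lingers on matching sites, where its tristetraprolin portion can recruit deadenylation and decay machinery. With an altered repeat, it lets go sooner. Synthesis should still be continuing at 48 hours, and firefly luciferase turns over within hours, so lysis captures recent repression.

Could my molecule instead be degraded or aggregated, making weak repression merely a sign of scarcity? Assuming a roughly proportional response, the two-repeat variant would need to be at least several-fold scarcer to explain 10% repression against 70%. Yet the variants share a backbone and differ at a few RNA-facing residues on a scaffold that generally tolerates such changes. A stepwise loss of affinity is much likelier. The separate parts could differ more in abundance, but their inactivity is expected, since one cannot bind the transcript and the other lacks the recruited effector. A Flag blot of soluble lysate would be a simple confirmation.

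I would conclude that efficient repression requires tristetraprolin to be linked to a Pumilio domain that matches the target. The matched fusion represses by about 70%, one altered repeat leaves 40%, and two nearly abolish repression. This holds for a ten-site reporter and does not distinguish mRNA decay from reduced translation.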